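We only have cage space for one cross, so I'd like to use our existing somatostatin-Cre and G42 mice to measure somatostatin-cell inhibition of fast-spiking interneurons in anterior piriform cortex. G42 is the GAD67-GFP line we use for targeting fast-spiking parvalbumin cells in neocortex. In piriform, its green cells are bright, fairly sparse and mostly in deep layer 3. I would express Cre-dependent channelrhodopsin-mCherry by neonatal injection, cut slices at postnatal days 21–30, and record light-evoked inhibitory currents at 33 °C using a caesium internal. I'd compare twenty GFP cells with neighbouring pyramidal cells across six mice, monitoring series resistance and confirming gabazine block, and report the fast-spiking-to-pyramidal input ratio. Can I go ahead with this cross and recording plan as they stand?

Your signal starts with light activating Cre-expressing cells. Somatostatin-Cre can label some fast-spiking cells, so an occasional green cell might carry channelrhodopsin itself, but mCherry and a current that survives gabazine would expose that. Expression will also vary between injections, which your comparison with neighbouring pyramidal cells largely cancels.

The synaptic current then has to reach your pipette. Somatostatin inputs are often dendritic and may be attenuated differently in the two cell types. Caesium and series resistance monitoring help, and the ratio remains meaningful as input measured at the soma.

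Finally, that current gets assigned to a fast-spiking cell, and the only basis for this is GFP. G42 is a GAD67 transgene whose preference for parvalbumin cells is a feature of its expression pattern in neocortex. It does not report parvalbumin or firing directly, and piriform is a different kind of cortex with its own interneuron populations. Bright, sparse cells in deep layer 3 could be fast-spiking, but that layer also contains regular-spiking multipolar interneurons and many somatostatin cells, so their appearance does not settle it.

Would your recordings reveal a mismatch? Caesium blocks the potassium channels that produce narrow spikes and sustained rapid firing, so it removes the evidence you would need. You could obtain twenty clean, gabazine-sensitive responses and a reproducible ratio for the wrong cell type. I cannot say that the green cells are something else, but the plan leaves that risk open, and it would cost you your only cross.

I would hold the cross briefly and first record about fifteen to twenty green cells in anterior piriform from your existing G42 mice, at the planned age and temperature, using a potassium internal to assess spike width, maximum rate and adaptation. If nearly all are fast-spiking, proceed with the cross and caesium recordings unchanged. Otherwise, skip this cross and identify fast-spiking cells by their firing in injected somatostatin-Cre mice, using a potassium internal for both cell types.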